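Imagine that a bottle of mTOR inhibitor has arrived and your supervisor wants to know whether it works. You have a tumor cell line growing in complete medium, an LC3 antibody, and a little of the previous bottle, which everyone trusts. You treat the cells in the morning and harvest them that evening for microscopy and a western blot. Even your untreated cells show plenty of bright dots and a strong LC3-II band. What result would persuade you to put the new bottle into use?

Most people would look for more dots and a darker band. But think of a sink with the tap running. Open the tap a little and the drain a lot, and the level drops although more water passes through. Autophagy both makes and destroys LC3-II, and in cells with high basal flux, a working inhibitor can lower it within hours.

So ask the trusted bottle first. Use your own dose, time, medium and density, and see which way LC3 moves. The fall is documented in only one line at a high dose, and other conditions may give a rise. Take your limits from treated-to-vehicle ratios in at least three independent runs.

Then plug the drain. Compare vehicle, drug, chloroquine and both together, watching viability. Chloroquine alone must cause accumulation, or the run tells you nothing. If the trusted bottle lowers puncta and LC3-II, accept the new one when it does likewise within your limits, chloroquine prevents that fall, and the drug alone abolishes phospho-S6. You have then shown activity at that dose.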